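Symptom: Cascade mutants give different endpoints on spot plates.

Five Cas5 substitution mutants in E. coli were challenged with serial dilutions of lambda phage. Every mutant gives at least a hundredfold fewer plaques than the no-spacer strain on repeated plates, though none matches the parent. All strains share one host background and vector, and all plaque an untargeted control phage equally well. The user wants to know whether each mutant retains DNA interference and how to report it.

Diagnosis: All five mutants retain interference, and the spot assay is adequate to show it.

Plaques become an unreliable guide when a variant shows no protection. Repeated infection can apparently swamp a weak defence, so such a variant needs a plasmid transformation test before anyone calls it inactive. Here every mutant clearly reduces plaquing, leaving no negative result to explain. Normal growth of the untargeted phage also argues against general resistance or poor lawns. Finish the usual analysis.

1. Grow at least three independent cultures of each mutant, the parent and the no-spacer strain, using identical induction conditions. Existing plates can be used if they meet this standard.

2. Pour soft-agar lawns from cultures of similar density, keeping the inducers in the medium, and let the surfaces dry.

3. Spot a fixed volume from one tenfold dilution series onto every lawn. Keep the untargeted phage as a specificity control, and incubate the plates together.

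4. Count spots with well-separated plaques. Do not score clearing at the highest concentrations as a count. If the spots are too crowded or too sparse, plate a suitable dilution over a whole lawn.

5. Calculate the titre as plaques divided by the product of the volume plated in millilitres and the dilution, with the dilution written as a fraction.

6. Divide each titre by the no-spacer titre from the same day. This is the efficiency of plaquing. If a strain gives no plaques, state an upper limit instead of zero.

7. Average the log10 efficiencies across cultures and give confidence intervals. Note any change in plaque size separately.

Report each mutant as active, with less phage protection than the parent. Rank mutants only where their differences exceed replicate scatter, and avoid converting the plaque ratios into percentages of enzyme activity. No further assay is needed for this question.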